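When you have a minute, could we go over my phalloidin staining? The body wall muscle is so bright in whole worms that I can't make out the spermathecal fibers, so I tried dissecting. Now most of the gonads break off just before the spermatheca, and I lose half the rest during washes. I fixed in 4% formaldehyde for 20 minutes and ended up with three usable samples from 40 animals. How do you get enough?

The biggest gain comes from keeping the spermatheca attached to the uterus and carcass, which protect it and give you something visible to follow. Use day-one adults in PBS with about 0.2 mM levamisole, cut once behind the pharynx, and let the gonad come out without pulling. If the spermatheca stays inside, cut near the vulva instead, so it emerges with the uterus. Losing the distal arm doesn't matter for your purpose. Fix each batch within five minutes. Your fixation is fine.

Most wash losses come from tissue sticking to plastic or being aspirated. Do everything in one glass well dish, include 0.1% Triton X-100 after fixation, and remove liquid under the dissecting scope, always leaving a little behind. Stain in the same dish, wash three times by settling, and transfer just once, using a wide glass pipette rinsed in BSA. Mount on a 2% agarose pad and use an eyelash to move carcasses clear of the spermathecae. I'd start with 60 to 100 animals and expect only a fraction to be good.

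If the yield stays poor, dissect directly on polylysine slides so the tissue stays put. You could also try confocal sections of whole worms, or a spermatheca-specific actin reporter, which avoids the muscle signal entirely.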